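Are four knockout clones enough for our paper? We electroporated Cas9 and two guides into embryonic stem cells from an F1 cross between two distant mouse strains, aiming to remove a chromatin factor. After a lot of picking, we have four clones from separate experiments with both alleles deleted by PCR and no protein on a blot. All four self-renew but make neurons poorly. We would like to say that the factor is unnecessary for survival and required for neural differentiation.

Neither claim is safe until you compare their genomes with the parent's. Your cells have two quite different versions of each autosome, and a Cas9 cut can leave a long region with only one version. This is loss of heterozygosity (LOH). It can recur through the editing itself, or because it lets cells tolerate the knockout. Four clones could therefore share thousands of newly homozygous variants, all invisible to your PCR and blot.

1. Tally the experiments, colonies screened and knockouts obtained. Your heavy picking is a warning, although a good yield would not have cleared you.
2. Sequence whole genomes from all four clones and the exact stock you electroporated. Add one-allele deletions and other edits made with the same protocol. This step matters most.
3. Select the sites that are heterozygous in that stock. For each clone, graph alternate reads / total reads along every chromosome. Values should hover around 0.5, and runs at 0 or 1 mark LOH. Zoom in near the cuts, where tracts may be shorter than a kilobase.
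4. In windows of about 500 bases, calculate copy number as 2 × window depth / median nuclear depth. This distinguishes copy-neutral LOH from a lost chromosome and exposes gains. Depth alone would miss the copy-neutral kind.
5. Line up the tract ends and note which mouse strain's haplotype remains. If controls have LOH just as often, suspect the procedure. If only knockouts have it, particularly with the same haplotype, suspect selection, allowing for chance among so few clones.

With heterozygosity intact and nothing else amiss, you can call the factor dispensable in your culture conditions. With extensive LOH in all four, you can claim viability only in those altered cells, and the neural defect is confounded.

In that event, withdraw a covering transgene from knockouts confirmed to be heterozygous elsewhere, and sequence whatever survives. Also differentiate each existing clone beside its own add-back. Rescue would establish a role in that clone, while leaving open whether the original hybrid can live without the factor.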